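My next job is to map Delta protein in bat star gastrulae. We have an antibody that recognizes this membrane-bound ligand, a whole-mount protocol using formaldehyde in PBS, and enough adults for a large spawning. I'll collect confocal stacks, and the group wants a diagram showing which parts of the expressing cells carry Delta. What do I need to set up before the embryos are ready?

Above all, I need to split one batch between our usual fixative and PEM fixative, conventionally formaldehyde in PIPES, EGTA and magnesium, which is designed to stabilize the cytoskeleton.

My reason comes from Ephrin in the purple sea urchin. After PEM, most of its dorsal ectoderm staining is on cytonemes, very thin actin-containing threads projecting from the basal surface. Limited, qualitative evidence shows ordinary formaldehyde and cold methanol missing those threads while still staining the right tissue. So a handsome Delta pattern wouldn't tell me that my diagram was complete. The effect is known for one ligand, antibody and species, and I have to test ours.

I'll take the composition from an established sea urchin protocol, since I can't assume all versions behave alike. Twenty minutes in a modified PEM works in urchins, so that is my starting point. Then I'll wash both halves in PBS, block, and stain for Delta, adding phalloidin to see whether any Delta-positive threads contain actin.

On the confocal, I'll take sections through the expressing epithelium in profile, find its basal surface by DIC, and use identical settings for both halves. Urchin threads run up to 15 µm, so I'll leave plenty of blastocoel in the frame to catch whole ones. Ventral ectoderm is the internal negative for urchin Ephrin, but I can't simply borrow it for Delta. I'll need tissue known to lack our ligand.

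If even phalloidin shows no threads, I'll look at live embryos expressing membrane GFP or Lifeact-GFP before writing that there are none. If Delta does lie on threads, the diagram can show that without implying that it needs them to signal.

I'll switch to PEM if it alone reveals Delta-positive threads. If both preparations reveal them, I'll keep our formaldehyde protocol.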